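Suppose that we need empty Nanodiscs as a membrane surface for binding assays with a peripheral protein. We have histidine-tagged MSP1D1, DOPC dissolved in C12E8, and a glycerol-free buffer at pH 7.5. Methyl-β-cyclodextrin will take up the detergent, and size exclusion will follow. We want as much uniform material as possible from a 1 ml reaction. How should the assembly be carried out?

Begin with the timing. The agent that keeps the components dissolved will be withdrawn almost at once, and they must organise themselves as it goes.

An orderly product depends on rearrangement keeping pace with withdrawal. If cooling slows the rearrangement while withdrawal stays quick, components can be stranded in irregular assemblies, even though nothing has frozen.

That is probably what happens when cyclodextrin captures detergent faster than lipids can exchange. DOPC remains fluid below 0 °C, which makes ice seem a safe choice, yet cold assembly gives a lower, broader peak that elutes early. We would have fewer good discs, and a less uniform surface for the assay.

Being above the lipid's phase transition is therefore insufficient with this method. Combine about 33 DOPC per MSP1D1 and prewarm for 5 minutes at 30 °C. Add one mole of cyclodextrin per mole of detergent in a single portion, mix immediately, and hold at 30 °C for 15 minutes. A long incubation at 20 °C offers no advantage. Only then chill the sample, spin at 100,000 × g for 20 minutes at 4 °C, and run the column cold without detergent.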